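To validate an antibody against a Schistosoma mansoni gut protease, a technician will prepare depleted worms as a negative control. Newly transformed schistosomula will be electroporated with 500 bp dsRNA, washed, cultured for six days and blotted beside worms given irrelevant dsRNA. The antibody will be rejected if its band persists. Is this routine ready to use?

Model answer. The test presumes that a brief exposure produces a depleted sample. Where uptake actually accumulates over days, withdrawing the reagent early leaves a supposed negative that is still positive.

These washed worms could retain nearly all their protease, and a specific antibody would be rejected.

Silencing at this stage can come chiefly from soaking, probably through ingestion. It exceeds 75% for gut and tegument transcripts, whereas a pulse and wash manages only 0–15% and about 50% respectively. The technician should omit the pulse and maintain 30 µg/ml dsRNA for six days in Basch medium with 5% serum. Since this may not hold in every laboratory, depletion should be confirmed by qPCR and by protease activity before the band is judged.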